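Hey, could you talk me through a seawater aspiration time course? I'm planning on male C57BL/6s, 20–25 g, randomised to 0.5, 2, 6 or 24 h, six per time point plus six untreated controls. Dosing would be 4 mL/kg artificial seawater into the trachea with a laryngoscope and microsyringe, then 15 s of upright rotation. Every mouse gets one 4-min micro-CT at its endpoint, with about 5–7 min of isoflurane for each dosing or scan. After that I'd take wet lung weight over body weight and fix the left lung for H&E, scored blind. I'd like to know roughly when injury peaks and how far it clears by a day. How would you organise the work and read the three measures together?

The first consideration is what besides injury could make a lung dense or heavy. Isoflurane is one candidate, since anaesthesia can cause some dependent atelectasis. However, one or two exposures of 5–7 minutes in spontaneously breathing mice are very unlikely to produce appreciable oedema or anything resembling aspiration. The controls also receive the scan anaesthetic, so its small contribution is already in the baseline.

The fluid itself matters more to the reading. The dose is 80–100 µL, equivalent to about 4 mg per gram of body weight, against a normal lung ratio of roughly 5–7 mg/g. Seawater also draws water into the airspaces osmotically. Early opacity and weight therefore reflect retained dose plus oedema, and their agreement largely represents two measurements of the same water. That flooding is part of the model, and the planned histology distinguishes it from tissue damage.

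For organisation, dosing can be staggered so that scans do not collide, particularly at 30 minutes, with every group and the controls spread across working days. Pre-dose body weight is the better denominator, since sick mice may lose weight by 24 hours. Each mouse should go straight from scan to euthanasia, with consistent bleeding, trimming and blotting, prompt weighing, and inflation fixation of the left lung at constant pressure. Quantifying CT density and poorly aerated volume for each side will show whether that lung received a representative share.

The design should give the rough time course wanted. CT shows the extent and location of lost aeration, weight shows fluid burden, and H&E shows haemorrhage, septal thickening and neutrophils. Opacity and weight will probably be greatest at 0.5–2 hours, with histological injury peaking later, around 2–6 hours, and substantial but incomplete recovery by a day. Clearance can be reported for each measure as the fraction of its peak excess over controls that has gone by 24 hours. Falling weight and opacity with persistent neutrophils would mean that fluid is clearing ahead of inflammation.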